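Dear Student,

When does "not seen" mean "not there"? An enzyme used to detect galactose at the ends of sugar chains works on ordinary standards, yet fails on zebrafish egg chains where that galactose sits on another galactose. The sugar gets scored as missing.

Similarly, oceanographers count a symbiont of diatoms by its orange glow. In certain blooms it glows red, for unknown reasons, and occupied hosts look empty on filters, even while symbionts in other hosts show up. Success with the familiar variety vouches for no other.

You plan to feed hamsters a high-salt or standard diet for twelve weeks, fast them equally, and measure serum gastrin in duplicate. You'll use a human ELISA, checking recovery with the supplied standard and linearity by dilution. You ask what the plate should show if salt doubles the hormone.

Your spike resembles the ordinary sugar standard, while hamster gastrin might be the red symbiont, present but unrecognised. You could get excellent recovery and two indistinguishable groups, and wrongly dismiss the diet.

For hamsters this is only a suspicion. In mice, one human kit with published use misses even established hypergastrinaemia. Since sensitivity or serum background might explain that as well as recognition, test the whole measurement biologically. Keep your checks, and add four hamsters under sustained, strong proton pump inhibition, with acid suppression verified, and four matched controls. A working assay should separate them clearly. If yours doesn't, treat the diet comparison as uninformative and take reserved aliquots to a radioimmunoassay, validated in hamsters just as you would require a mouse-validated one for mice.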